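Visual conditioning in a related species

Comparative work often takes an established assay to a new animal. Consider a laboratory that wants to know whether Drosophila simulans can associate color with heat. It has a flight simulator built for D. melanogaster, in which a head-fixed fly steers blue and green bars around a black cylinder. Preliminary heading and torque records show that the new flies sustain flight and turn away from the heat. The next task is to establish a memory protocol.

Establish pattern elevation before judging the species' ability. On black, D. melanogaster remembers patterns best about 10–20° above the eye's equator. The same patterns at or below eye level can produce almost no memory, although discrimination is similar and the flies still avoid heat. An eye-level display could therefore make a capable species seem unable to learn. The mechanism is unknown, and the angles derive from young females of one strain in one apparatus, so they must be checked in D. simulans.

1. Begin with color bars centered at +20°. Use four alternating bars, 40° wide and 20° high, spaced 90° between centers. Height above the eye is R × tan(elevation) for cylinder radius R, which places the edges at 0.176R and 0.577R.

2. Measure and level each head under a scaled eyepiece, with the clamp in its working orientation. Any upward pitch subtracts from frontal retinal elevation. Adjust elevation by moving the bars, since tilting the head hardly shifts images at the sides.

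3. Train separate groups at −20°, −10°, 0°, +10°, +20° and +30°, balancing which color is punished.

4. Score each fly with the heat off as (safe time − punished time)/total time. Choose the elevation by this score, because training performance cannot validate a layout.

5. Compare elevations with a Kruskal-Wallis test. Confirm the chosen one in fresh flies, since the best of six may owe something to chance.

6. If memory is weak, remeasure the geometry and run two diagnostics. From the Fourier transform of the pretraining heading histogram, calculate 2 × A180/(A120 + A72), using the amplitudes at those angular periods. A result near one suggests no spontaneous pattern preference. Next, low-pass filter training torque at 6 Hz and count spikes beyond three standard deviations from zero. Calculate (rate in punished quadrants − rate in safe quadrants)/overall rate, which on black tends to be highest at elevations that favor memory.

Do not carry these angles over to a white background, where the upper-field advantage does not hold.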